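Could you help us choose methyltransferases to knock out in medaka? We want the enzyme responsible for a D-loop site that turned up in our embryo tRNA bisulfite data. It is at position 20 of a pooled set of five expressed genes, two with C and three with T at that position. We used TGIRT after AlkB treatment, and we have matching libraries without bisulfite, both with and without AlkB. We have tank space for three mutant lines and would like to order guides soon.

Hold the guide order, because there may be no methylated cytosine to explain. Your three T genes may carry acp3U, which withstands AlkB and which TGIRT frequently misreads, yielding C.

First, distinguish the five genes' reads without using position 20. Next, look for C calls from the T genes in the AlkB-only data. Finally, measure bisulfite retention in the two C genes alone, instead of rescaling the pooled value.

Choose knockouts only if those two show retention above conversion background. Otherwise, the likely source is modified uridine, whose identity would need confirmation by mass spectrometry.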